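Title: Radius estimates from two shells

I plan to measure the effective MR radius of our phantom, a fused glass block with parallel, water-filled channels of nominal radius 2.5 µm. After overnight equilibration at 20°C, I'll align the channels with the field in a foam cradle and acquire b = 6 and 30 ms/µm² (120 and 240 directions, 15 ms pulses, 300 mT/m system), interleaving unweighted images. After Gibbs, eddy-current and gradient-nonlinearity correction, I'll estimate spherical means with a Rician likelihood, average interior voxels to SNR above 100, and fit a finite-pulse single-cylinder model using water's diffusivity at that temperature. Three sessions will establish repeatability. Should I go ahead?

The radius information comes from how much faster the spherical mean falls between shells than it would for infinitely thin channels. With zero radius, the signal would scale as the inverse square root of b, giving a high-to-low shell ratio of about 0.45. Taking water's diffusivity as roughly 2 µm²/ms, with 15 ms pulses near full gradient strength, we expect a 2.5 µm radius to cost roughly another 20% at the upper shell and 5% at the lower. The ratio becomes roughly 0.37, a difference we should comfortably resolve at the planned SNR.

Could anything else produce that extra loss? In tissue, water outside the cylinders can contribute to the lower shell, and exchange can alter the decay. Here the walls are impermeable glass with essentially no signal, and any bulk water is suppressed to roughly a few parts per million at b = 6. Susceptibility differences between glass and water could create internal gradients, but long channels parallel to the field produce very little, and interior voxels avoid the ends. Gradient nonlinearity and eddy currents are being corrected, while interleaved unweighted images reveal drift.

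We should also consider what could conceal the loss. A noise floor would lift the upper shell and shrink the apparent radius, which the Rician likelihood addresses before voxel averaging. Parallel channels confine the strong signal to a band of directions roughly 12 degrees wide, but 240 well-spread directions place a couple of dozen within it, which should be adequate.

Finally, the assumed diffusivity suits plain, equilibrated water. Radius depends roughly on its fourth root, so a degree of warming shifts the estimate by under 1%. Any spread in channel size weights the result toward larger channels, but that is part of what effective MR radius means.

I would go ahead as planned. The expected effect is measurable, and I am fairly confident that the risk of a substantially misleading radius is low.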